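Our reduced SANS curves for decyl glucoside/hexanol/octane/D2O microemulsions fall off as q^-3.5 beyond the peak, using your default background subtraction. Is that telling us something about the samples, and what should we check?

Most likely it reflects leftover background. A default subtraction of the empty cell or D2O leaves the incoherent scattering from the hydrogen in your octane, hexanol and surfactant, which makes a q^-4 tail look shallower.

Plot Iq^4 against q^4 well beyond the peak. A straight line gives the residual background as its slope and the Porod constant as its intercept. Subtract that background for each sample and look for a plateau in Iq^4 against q. The background should also rise with hydrogen content across your series.

If the slope persists, check the fitting range next. The Porod limit usually begins only at several times the peak position, and a shoulder near twice that position can flatten the apparent decay. With small domains, you may need a shorter detector distance to reach the true tail and background.

Then consider multiple scattering, which these strong scatterers are prone to and which fills in the curve beyond the peak. Measure one sample at two thicknesses or wavelengths, and if the shape changes, use cells of 1 mm or less.

Any remaining excess may come from the hydrated glucoside headgroups, which could scatter as a thin layer of their own and add a q^-2 term. That explanation is unproven and would need contrast variation to confirm.

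I wouldn't infer a fractal interface from this exponent. A diffuse film actually steepens the tail, so if Iq^4 droops after correction, include a Gaussian roughness factor. With sugar surfactants, label the results as apparent, since extra tail scattering can lower roughness and raise area even in a good fit. If no clean plateau emerges, report spacing and correlation length from a Teubner-Strey peak fit, leave out roughness, and omit the area or flag it as probably too high.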